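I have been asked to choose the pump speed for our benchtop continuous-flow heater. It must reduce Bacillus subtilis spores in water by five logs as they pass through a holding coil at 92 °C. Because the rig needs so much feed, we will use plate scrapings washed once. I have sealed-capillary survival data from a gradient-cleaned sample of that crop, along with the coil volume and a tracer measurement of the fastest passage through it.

Time in the coil is simply a wet-heat hold, so I first need to ask whether the capillary spores represent the feed. They do not. Once-washed spores outlast purified ones, and growth on plates widens the difference. Using those data, I would probably run the pump too fast. Showing equal core water, calcium dipicolinate or germination would not help, as these can all stay constant while cleanup lowers resistance.

I will refill the capillaries with actual feed at its working concentration, heat them at 92 °C for a series of times, and count colonies. From the plot of log10(N/N0), I will take the time to reach −5. I will repeat this on an independent crop and use the longer time, with a margin. The fastest-moving liquid must spend at least that long at temperature, after warming up.

The effect is known mainly from dense suspensions of a few strains, so I cannot guess its size in our feed. Outlet counts using that feed will be my final check, and any change in washing will mean a new curve.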